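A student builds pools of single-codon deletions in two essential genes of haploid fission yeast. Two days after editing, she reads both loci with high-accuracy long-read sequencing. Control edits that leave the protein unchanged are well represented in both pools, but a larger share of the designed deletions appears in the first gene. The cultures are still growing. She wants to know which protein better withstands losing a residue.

**1. Why is the usual calculation, deletions detected over deletions designed, unreliable at this stage?**

It counts cells that carry lethal deletions but have not yet been diluted away. Their persistence varies between genes, possibly through differences in spare protein capacity. The first gene may simply lose its defective variants later.

**2. What should she do instead?**

She should sample a generation zero and passage triplicate exponential cultures, moving about 1,000 edited cells per deletion each time. Each passage adds log2(final OD/starting OD) generations. After sequencing at 5, 10 and 15 generations with matched depth per deletion, she should plot the proportion having fewer than ten reads. At a shared time when both curves are flat, she can recalculate detected over designed and report the decrease.

**3. What if only the second gene has stabilised by generation 15?**

She should extend both cultures and score them together later. That duration is only a guide borrowed from sparse bacterial evidence. She should also inspect individual trajectories, because longer growth can eliminate slow but viable mutants.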